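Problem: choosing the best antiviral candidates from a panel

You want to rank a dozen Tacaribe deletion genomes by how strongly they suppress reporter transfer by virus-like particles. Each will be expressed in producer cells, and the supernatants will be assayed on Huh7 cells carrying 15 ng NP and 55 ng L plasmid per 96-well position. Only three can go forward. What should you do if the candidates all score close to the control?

Likely cause: Suspect the target cells before rejecting the panel. At this dose, roughly six to seven times a limiting producer dose per unit area, NP and L brighten Huh7 targets but erase most of the visible effect of Tacaribe deletion genomes. This happens even though the supernatant contains less minigenome.

Action: The essential change is to score candidates on untransfected cells.

1. Make particles in 12-well plates with 25 ng NP and 100 ng L plasmid per well. Include producers with no deletion genome, producers without L and, if available, producers with a known inhibitor.
2. After 72 hours, divide each supernatant between untransfected and helper-supplied targets.
3. On both sets, also apply the deletion-free supernatant neat and at 1:3, 1:10 and 1:30.
4. Wash after uptake and immediately read spare wells to measure nanoluciferase that came with the medium.
5. Read the rest 72 hours after transfer. Expect far lower counts without helpers.
6. Accept the untransfected set if its control signal follows the dilutions and clearly exceeds both the spare wells and the no-L background.
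7. If it fails, try the producer dose scaled to well area, about 2 ng NP and 9 ng L, and titrate to the smallest amount giving a clear signal. Lower doses have not been shown to avoid masking. Call a candidate inactive in any helper-supplied set only if that set tracks dilution and responds to a known inhibitor.

For each candidate, calculate inhibition as 1 − (candidate − background)/(deletion-free control − background), using values from the same target set. The score combines reduced delivery with any further interference inside the targets.

When the untransfected set passes step 6, advance the three candidates that inhibit most there, even if they look inactive on the brighter plate.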